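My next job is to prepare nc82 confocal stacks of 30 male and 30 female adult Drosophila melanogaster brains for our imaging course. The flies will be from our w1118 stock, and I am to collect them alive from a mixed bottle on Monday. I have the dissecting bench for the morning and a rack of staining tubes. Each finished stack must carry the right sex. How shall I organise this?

Will I have to read sex from the images? That need arises when brains have been pooled or have lost their labels. In that case, looking only at glomeruli would miss the strongest evidence, and I would inspect the protocerebral ring, arch and lateral junction, then the pars intercerebralis, all of which are visibly larger in males.

But on Monday I'll have whole, living flies with normal sex determination, and enough tubes to keep them apart. Their sex will be known before I remove a single brain. External anatomy is faster and needs no imaging.

I'll anaesthetise them and sort them under the stereomicroscope by their genitalia, with the sex combs on the male forelegs as confirmation. I'll take a few spares of each sex to allow for torn brains. The two groups will go into separate dissection dishes and then into labelled tubes, with the same antibody mix and incubation times. I'll mount them on separate labelled slides and copy the sex into each filename as I image.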